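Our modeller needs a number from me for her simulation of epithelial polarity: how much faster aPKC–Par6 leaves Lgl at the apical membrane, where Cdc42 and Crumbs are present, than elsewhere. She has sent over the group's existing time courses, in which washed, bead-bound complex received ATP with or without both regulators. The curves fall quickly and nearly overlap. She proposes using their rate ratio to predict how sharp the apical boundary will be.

That ratio would probably build far too little regulation into her model. In cells, the stalled kinase likely retains ADP from its first phosphorylation, and the regulators appear to speed its exit. Isolated complexes behave as mostly empty, so I should expect ATP alone to release roughly 80% within minutes, even when cool. I have to restore the slow step before measuring anything.

First, I'll preincubate washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring them to 16 °C. I'll try 10–15 minutes and leave the ADP in, treating both choices as things to verify.

Next, I'll test ATP alone with and without loading. Occupancy is only inferred and may vary between preparations, so I need to see loading suppress release and the regulators restore it. A persistent early drop calls for longer loading or more ADP.

For the measurement, I'll take time zero, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crumbs peptide, and immediately add 100 µM ATP. A long, warm wait with the regulators would dismantle much of the complex beforehand. Holding at 16 °C, I'll sample at 2.5, 5, 10 and 15 minutes, separate the beads at once, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.

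Alongside, I'll run ATP alone, regulators without ATP, and each regulator singly with ATP. AMP-PNP should fail to replace ATP, because nucleotide-driven release requires phosphorylation.

Finally, I'll normalize kinase-to-bait signals to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. I'll compare initial rates, k(1 − P), using early slopes for slow curves. She will get the ratio to ATP alone, labelled as a bead measurement at 16 °C that may differ in cells.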